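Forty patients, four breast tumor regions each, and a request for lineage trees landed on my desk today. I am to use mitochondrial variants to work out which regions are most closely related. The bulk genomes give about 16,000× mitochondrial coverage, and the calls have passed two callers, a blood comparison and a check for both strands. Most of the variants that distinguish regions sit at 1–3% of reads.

My branches would rest on the least trustworthy calls. A systematic error hovering near 1% can pass all those checks, even at this depth, and cross the cutoff in only some regions, mimicking shared ancestry. Before building anything, I will pool calls across patients and compare the substitution spectra at 1–2%, 2–3% and 3–5% against the spectrum above 5%. Extra T>G or a loss of strand asymmetry would point to artifacts. The trees get only variants above 5% unless every added bin matches, even if that costs real markers and leaves branches unresolved.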